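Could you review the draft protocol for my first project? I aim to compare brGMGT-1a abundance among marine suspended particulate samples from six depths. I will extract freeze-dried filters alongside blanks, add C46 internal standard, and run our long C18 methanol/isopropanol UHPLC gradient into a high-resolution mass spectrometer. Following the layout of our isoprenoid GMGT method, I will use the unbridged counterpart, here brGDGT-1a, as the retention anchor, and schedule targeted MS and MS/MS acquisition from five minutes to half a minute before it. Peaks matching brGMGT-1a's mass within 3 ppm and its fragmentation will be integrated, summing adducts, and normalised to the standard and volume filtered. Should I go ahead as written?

Let's start with what happens to a peak once we record it. Blanks cover contamination, and summing adducts reduces the effect of shifting adduct proportions. The C46 standard may respond differently from our analyte, but that matters little for a relative comparison among depths. Accurate mass alone cannot distinguish brGMGT-1a from brGDGT-1b, since a bridge and a ring each remove two hydrogens, but we also require fragmentation, which can separate linked from unlinked chains.

All of that depends on the peak falling inside our window. The isoprenoid method can look ahead of its anchor because the elution order is known for those compounds. To borrow it, we need the bridge to shift a branched molecule in the same direction, by between half a minute and five minutes. Yet C18 retention depends on shape and contact with the stationary phase, and here we have shorter chains, far fewer methyl branches and potentially different bridge positions. The shift could be smaller or even reversed. We also have several possible brGMGT isomers at this mass, which need not elute together. Nothing in the draft establishes where they run on this gradient.

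If one coelutes with brGDGT-1a or follows it, we have already stopped acquiring. We could then report a false absence, or mistake a change in isomer composition with depth for a change in abundance. Clean blanks and good standard recovery would give no warning, and reprocessing could not recover the missing signal.

So we shouldn't go ahead with that window yet. We first run an extract known to contain brGMGTs, or a pooled sample if it gives enough signal, with full-scan MS and targeted MS/MS near m/z 1020 across the whole gradient. Then we set the schedule around every confirmed isomer, the anchor and the standard, and run the six depths.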